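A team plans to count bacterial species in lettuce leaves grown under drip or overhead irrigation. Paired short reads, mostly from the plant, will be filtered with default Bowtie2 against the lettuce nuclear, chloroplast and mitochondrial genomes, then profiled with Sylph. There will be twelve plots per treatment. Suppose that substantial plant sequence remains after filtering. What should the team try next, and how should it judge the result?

Model answer: Organelle DNA missing from the reference is the usual suspect, but both organelle genomes are already included.

The natural next step is to accept weaker matches to the host, using very-sensitive-local alignment with independent mates. This makes an exclusion rule broader immediately before a presence-or-absence measurement. Such measurements can respond out of all proportion, because a small deletion is enough to carry a poorly supported item below the detection limit. Measures weighted by abundance scarcely register its departure.

The poorly supported items here are rare leaf bacteria. Their reads might be removed through short matches to plant sequence, or some apparent species might be artefacts of residual plant reads. Both would reduce richness. If overhead watering adds mainly rare species, the team could wrongly decide that irrigation makes no difference.

Stringency should therefore be treated as a potentially major determinant of the count. In human nasal metagenomes, these settings can cost about two-thirds of Sylph species, even after earlier cleaning and with composition nearly unchanged. The mechanism is unresolved, and whether lettuce behaves similarly must be tested on real leaves.

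The team should keep the input and produce default end-to-end and sensitive versions against the same reference, retaining only pairs with two surviving mates. It should profile both identically and calculate 1 − (sensitive count / default count) per sample. For important missing species, discarded reads should be aligned to both genomes. Full-length matches spread across the bacterial genome would suggest true loss, while better lettuce matches would suggest false calls. Richness should be reported both ways, with any irrigation effect checked under each filter.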